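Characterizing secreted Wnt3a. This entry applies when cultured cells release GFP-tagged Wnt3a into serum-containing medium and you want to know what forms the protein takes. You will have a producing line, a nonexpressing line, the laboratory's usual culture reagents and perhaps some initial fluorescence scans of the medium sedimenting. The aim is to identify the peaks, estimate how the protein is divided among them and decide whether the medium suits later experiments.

1. **Find out whether the serum was heated at 56 °C.** Check the label and ask whoever aliquoted it. Serum alone does not guarantee afamin-bound Wnt3a, because heat inactivation impairs formation of that complex. After heating, expect a reduced 7 S peak and mostly high-molecular-weight (HMW) material.
2. **Condition three media from one serum lot.** Use unheated serum, heated serum, and heated serum plus purified afamin, all prepared before culture. This measures your own heating effect. Choose unheated or supplemented serum whenever you need the complex.
3. **Run at 42,000 rpm and 20 °C in low-fluorescence medium.** Avoid detergent and concentration, which can alter assembly.
4. **Fit c(s) and standardize it so that positions are comparable.** Use s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ), with measured viscosity η, measured density ρ and partial specific volume v̄. The subscript w denotes water at 20 °C.
5. **Assign peaks against nonexpressing medium.** This exposes albumin-associated background at 4.2 S. The afamin complex lies near 7.0 S and the probable trimer near 9.6 S, with larger assemblies beyond. Monomer should be negligible.
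6. **Compare fractions of total area.** Height hides the broad HMW pool, which holds about half the signal even with intact afamin. Give no masses for larger peaks, as dilution shifts them.
7. **Verify the carrier.** Afamin depletion should shrink the 7 S peak, and supplementation should rescue it after heating.
8. **Test HMW material before rejecting it, because it appears to stay active.** Compare reporter activity per background-subtracted GFP fluorescence before and after depletion. Co-culture with cells secreting Frizzled8 cysteine-rich domain should move signal to about 6.0 S, and sFRP2, less effectively, to 5.4 S. Inactive disulfide-linked oligomers dissociate poorly with Frizzled8.
9. **Validate other systems separately.** These assignments rest mainly on tagged mouse Wnt3a from L cells, and larger species may include serum components.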